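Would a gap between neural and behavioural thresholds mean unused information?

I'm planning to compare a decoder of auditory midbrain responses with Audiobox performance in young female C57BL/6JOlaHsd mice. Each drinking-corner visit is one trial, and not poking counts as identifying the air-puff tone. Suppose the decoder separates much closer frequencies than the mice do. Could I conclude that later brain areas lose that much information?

Some of that gap could come from your scoring. Treating every visit as a trial turns very brief, pokeless safe visits into false alarms, although many probably aren't attempts to drink. You get a lower d′ and a higher behavioural threshold than you would with brief visits excluded.

Before comparing anything with the decoder, make a histogram of pre-conditioning stay lengths. If pokeless stays peak sharply at, say, 1 s, fix that as your cutoff. Discard all stays of 1 s or less, for both tones, poked or not. Then calculate thresholds, and repeat with slightly shorter and longer cutoffs.

Next, track each animal's proportion of brief pokeless stays from baseline through every difficulty, separately by tone. A surplus on the puff tone suggests that you're deleting real hits. An increase on the safe tone suggests that you're deleting real false alarms and flattering the mouse. Since some quick exits are probably avoidance, the filtered figure isn't automatically the truer one.

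Show the neural–behavioural gap under both scorings, list each tone's excluded proportion, and build your argument on what survives both.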